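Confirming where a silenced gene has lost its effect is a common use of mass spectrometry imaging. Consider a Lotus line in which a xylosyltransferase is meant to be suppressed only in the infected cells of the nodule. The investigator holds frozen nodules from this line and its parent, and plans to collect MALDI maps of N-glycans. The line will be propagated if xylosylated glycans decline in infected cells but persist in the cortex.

A missing glycan is informative only when the preparation could have revealed it. Direct cryosectioning may erase the whole N-glycan signal, possibly because uncrosslinked proteins wash out or their glycans stay inaccessible. Empty infected cells could then be mistaken for successful silencing, or an empty cortex for unwanted spread.

The default is therefore to fix the intact nodules for 24 hours in 10% formalin and embed them in paraffin. Both genotypes are sectioned at 7 µm onto one conductive slide, which is baked, dewaxed and rehydrated. After 30 minutes of steaming in citraconic buffer near pH 3, it is dried without rinsing, since PNGase H+ is most active near pH 2.6. The enzyme is sprayed on and left for two humid hours at 37°C. CHCA is then applied, and 15 µm pixels resolve the cell types.

This preference rests on little evidence, and outcomes elsewhere are mixed. Test a parental section first, and judge the line only if the parent shows xylosylated glycans in both regions and the silenced cells retain other N-glycans.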